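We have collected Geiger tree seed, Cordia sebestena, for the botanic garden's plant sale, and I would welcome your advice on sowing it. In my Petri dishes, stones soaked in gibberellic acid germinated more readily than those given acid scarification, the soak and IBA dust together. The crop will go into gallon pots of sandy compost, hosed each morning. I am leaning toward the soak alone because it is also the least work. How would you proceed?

Try the three-step treatment in those pots before abandoning it. Dish losers can become soil winners, perhaps because hosing removes gibberellin before enough enters an unscarified stone. That is unconfirmed for your species, so compare untreated seed, each step alone, acid plus soak, and all three, using about 70 stones each and your normal compost and watering. Calibrate the acid time, and always work in the order acid, soak, dust, neutralizing and washing after the acid and drying between steps. Wait at least two months, then choose by live seedlings per stone sown.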